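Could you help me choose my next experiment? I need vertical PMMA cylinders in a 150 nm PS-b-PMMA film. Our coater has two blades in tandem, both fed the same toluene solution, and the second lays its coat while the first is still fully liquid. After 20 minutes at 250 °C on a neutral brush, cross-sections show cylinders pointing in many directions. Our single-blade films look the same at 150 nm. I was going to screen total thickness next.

Go ahead with the thickness screen. Coating history matters when a dried first coat survives the next pass, because the layers can apparently microphase-separate before their boundary heals and keep that orientation through annealing. Your second coat meets a liquid, so the two merge and dry together, leaving no buried boundary. Treat the result as one 150 nm film. Cast a series of thinner films with the brush and anneal held fixed, measure each dry thickness, and use cross-sections to find where the cylinders run vertically all the way through.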